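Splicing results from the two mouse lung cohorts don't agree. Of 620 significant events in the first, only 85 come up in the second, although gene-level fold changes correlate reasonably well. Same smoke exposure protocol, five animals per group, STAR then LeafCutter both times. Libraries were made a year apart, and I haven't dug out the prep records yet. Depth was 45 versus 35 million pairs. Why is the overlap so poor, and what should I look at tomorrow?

My best bet is limited power, possibly compounded by a library difference. With five animals per group, two lists cut at a significance threshold often overlap poorly, and junction counts are much noisier than gene counts. The modest depth difference is unlikely to explain it alone.

Tomorrow, recluster all twenty samples together, since LeafCutter cluster IDs don't match between runs, then test each cohort separately. Plot delta PSI for the 620 events in one cohort against the other, matching by intron coordinates.

- If directions mostly agree, with smaller effects in the second cohort, it's power. Fit both together with cohort as a covariate.
- If events lack coverage in one cohort, suspect preparation or RNA quality. Get the records and compare intronic fraction, 3' bias, duplication and read length. Poly(A) versus rRNA depletion shows up clearly in intronic fraction. Restrict testing to clusters covered in both. If the more intronic cohort has extra unannotated junctions, some may be reads that STAR wrongly split between nearby repeats, so filter both cohorts with EASTR and recount.
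- If reads or processing differ, trim to equal length and realign with identical STAR settings and annotation.
- If well-covered events disagree, check PCA for outliers and compare macrophage, neutrophil and epithelial markers, since smoke changes cell composition. Adjust for that where you can.

If agreement stays near 50%, treat the first list as unreplicated, and take the strongest of the 85 with matching directions to RT-PCR.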